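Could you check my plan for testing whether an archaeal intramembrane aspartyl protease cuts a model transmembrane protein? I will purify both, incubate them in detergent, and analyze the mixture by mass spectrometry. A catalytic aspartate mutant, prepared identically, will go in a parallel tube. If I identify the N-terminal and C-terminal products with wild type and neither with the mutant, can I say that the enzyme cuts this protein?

The natural first choice is wild type against an aspartate mutant, and here it is the right one.

That comparison can mislead when the readout is something like a partner's abundance and cleavage is only inferred. In SPPL2c, for example, aspartate mutations weaken binding to Frey and prevent the rise in coexpressed Frey, while an inactive PAL-motif mutant still produces it. Questions of that kind call for an inactive enzyme that retains both aspartates.

You, however, will identify the two pieces of the substrate, which is direct evidence of a cut. Your mutant checks that the activity belongs to your enzyme and not to a contaminant from the purification. It serves that purpose even if it also binds the substrate less well.

Use equal enzyme concentrations and the same detergent and incubation time. Include a substrate-only tube and a time-zero sample, repeat with an independent preparation, and check that the fragments map to complementary parts of the substrate. If both appear only with wild type, report that the protease cuts it.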